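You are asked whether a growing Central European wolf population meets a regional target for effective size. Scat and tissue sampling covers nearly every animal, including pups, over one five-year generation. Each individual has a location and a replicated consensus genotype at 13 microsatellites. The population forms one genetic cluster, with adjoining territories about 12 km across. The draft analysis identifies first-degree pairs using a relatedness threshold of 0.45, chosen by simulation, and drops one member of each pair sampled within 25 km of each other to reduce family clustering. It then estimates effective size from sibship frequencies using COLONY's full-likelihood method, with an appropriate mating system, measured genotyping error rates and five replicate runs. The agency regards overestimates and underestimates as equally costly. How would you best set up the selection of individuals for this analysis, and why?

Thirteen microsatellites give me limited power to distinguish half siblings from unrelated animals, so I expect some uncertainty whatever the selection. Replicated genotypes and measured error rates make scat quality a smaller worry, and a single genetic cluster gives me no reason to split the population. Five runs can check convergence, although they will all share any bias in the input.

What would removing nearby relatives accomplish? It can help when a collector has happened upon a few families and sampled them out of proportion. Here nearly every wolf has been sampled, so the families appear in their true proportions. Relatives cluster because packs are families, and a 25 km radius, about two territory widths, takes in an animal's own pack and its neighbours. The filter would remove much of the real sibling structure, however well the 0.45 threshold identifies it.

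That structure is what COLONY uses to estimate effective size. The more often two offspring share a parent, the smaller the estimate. It would be natural to expect wider pruning to give a larger number, but limited experimental evidence from densely sampled wolves indicates that it can do the opposite. With few microsatellites, a 25 km rule can give an estimate roughly 40% below that from pruning at territory scale, and the narrower rule comes closer to the demographic value. Nobody has established why, and it may not hold in every population.

I would therefore thin first-degree pairs only within about 12 km, the width of a territory here. That addresses pups still living with their families while retaining more of the relatives that breed next door. Since both errors cost the same, a possibly low figure from 25 km cannot be defended as cautious.

Because this choice is empirical, I would check it against a demographic estimate from territorial adults and their lifetime reproductive success, or roughly against the number of packs if those records are lacking. The population is growing, so the comparison should use the final years of the window. If the genetic and demographic figures fall on opposite sides of the target, I would tell the agency that the result is inconclusive.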